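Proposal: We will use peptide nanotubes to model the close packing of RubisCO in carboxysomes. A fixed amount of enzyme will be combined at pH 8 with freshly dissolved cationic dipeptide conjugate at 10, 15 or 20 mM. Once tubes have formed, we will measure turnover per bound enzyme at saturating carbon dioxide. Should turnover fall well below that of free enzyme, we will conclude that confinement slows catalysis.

Review: The confined and free samples would differ in two respects, since only the confined enzyme is exposed to the scaffold's starting material. Where a structure is grown in a protein's presence, any action of the separate components is easily credited to the architecture they eventually form.

The component here, the monomeric conjugate, belongs to a group that inhibits RubisCO by an unresolved mechanism, whereas their isolated nanotubes have little effect. The proposed drop is thus expected whether or not packing matters, and chemical inhibition would be reported as carboxysome biology. A repeat with older powder, which may be partly assembled already, could even show a weaker "confinement effect".

I recommend that the enzyme be introduced only to completed tubes from which monomer has been removed. Allow three days of enzyme-free assembly at room temperature, sediment the tubes (about 400,000 g, one hour, 4 °C), and exchange the supernatant for new buffer. Vary packing by loading up to 1 mg/mL RubisCO on 0.8 mg/mL scaffold for 16–20 hours at 4 °C. Alongside these, assay enzyme alone and with a matched concentration of fresh monomer, so that the monomer's contribution is seen separately.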